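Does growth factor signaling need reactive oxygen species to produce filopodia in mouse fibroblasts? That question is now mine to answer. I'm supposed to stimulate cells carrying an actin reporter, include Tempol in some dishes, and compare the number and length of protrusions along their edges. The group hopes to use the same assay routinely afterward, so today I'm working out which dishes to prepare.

If Tempol failed to lower the counts, I'd be tempted to dismiss oxidants, and that wouldn't follow. I know that propyl gallate at 20 µM adds filopodia in starved U2OS cells, whose response nevertheless requires H₂O₂ and is strongly inhibited by catalase. One possible reason is that it acts like superoxide dismutase and makes more peroxide. Tempol is a dismutase mimic, but the enhancement hasn't been established for it or for my fibroblasts, so a direct comparison should decide.

I'll prepare unstimulated cells and three stimulated sets, receiving vehicle, Tempol or catalase. I'll start catalase at 60 µg/mL, include a heat-inactivated portion as a protein control, and treat count and length as distinct readouts.

Should both agents inhibit, I can keep Tempol for the routine assay. Should neither inhibit, I'll verify that the enzyme prevents the effect of added H₂O₂, then examine intracellular oxidants before excluding a role for them. Should catalase alone inhibit, I'll retire Tempol from this test and write the routine assay around catalase.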